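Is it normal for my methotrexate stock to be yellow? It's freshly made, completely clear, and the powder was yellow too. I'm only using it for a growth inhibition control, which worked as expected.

Yes, that's normal. Methotrexate is a yellow to orange-brown powder and gives a yellow solution, with the colour deepening as the concentration rises. A fresh, clear stock that inhibits growth as expected is fine, so carry on using it.

A few habits will keep it reliable:

- Protect it from light with amber tubes or foil, because methotrexate degrades on exposure.
- Freeze small aliquots at -20 °C to avoid repeated thawing. A DMSO stock is generally good for a few months, and working dilutions in medium are best made on the day.
- Check that it is clear after thawing. The free acid dissolves poorly in plain water and can precipitate if an aqueous stock becomes acidic. If you see crystals, warm it briefly to 37 °C and vortex, and replace the aliquot if they remain.
- Keep the medium and serum consistent between experiments. Thymidine and hypoxanthine let cells bypass the block, and folate levels also affect sensitivity, so a change of medium or serum batch can weaken your control even when the stock is good.
- Wear gloves, weigh the powder in a suitable hood and use the cytotoxic waste stream, since it is a teratogen.

Colour won't tell you much about potency later on, because degraded solutions can be yellow too. Note the concentration and percentage inhibition from this run as your benchmark, and make a fresh stock if the response starts to drift.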